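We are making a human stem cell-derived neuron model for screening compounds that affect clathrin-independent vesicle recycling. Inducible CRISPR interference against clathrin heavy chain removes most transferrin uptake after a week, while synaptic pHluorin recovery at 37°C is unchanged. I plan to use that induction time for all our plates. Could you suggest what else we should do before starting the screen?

First establish how much clathrin remains, because the recycling you plan to screen may still depend on it. In mouse neurons, a quarter of normal can support retrieval despite poor transferrin uptake, whereas an eighth generally cannot, even when warm. Vary induction to reach at least 90% loss, quantify background-subtracted staining relative to unsilenced cells, and plot uptake and initial recovery slope against that fraction. Reports are mixed and human thresholds may differ, so locate yours directly. If recovery persists, describe it as tolerating that measured depletion.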